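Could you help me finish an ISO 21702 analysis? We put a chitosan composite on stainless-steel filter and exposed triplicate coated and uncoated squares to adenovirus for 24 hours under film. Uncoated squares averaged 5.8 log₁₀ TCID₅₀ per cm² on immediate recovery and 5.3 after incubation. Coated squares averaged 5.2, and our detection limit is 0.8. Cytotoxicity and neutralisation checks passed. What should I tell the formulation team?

Tell them that the coating showed no meaningful activity against this adenovirus under these conditions.

A small reduction can mislead when the bare substrate removes so much virus that even an active coating cannot improve on it. That shows up as a loss on uncoated specimens well above 1 log, or as titres near the detection limit. Your bare squares lost only half a log, including natural decay, and remained 4.5 log above the limit. The coating had ample room to show an effect, so the usual comparison is sufficient.

1. Complete the routine validity checks on replicate spread and control recovery.
2. Subtract the coated mean from the incubated uncoated mean, which gives 5.3 − 5.2 = 0.1 log.
3. Report that reduction with its uncertainty, the absolute titres and the exposure conditions. A difference this small is within ordinary titration variation.

You have no reason to repeat the run with another reference surface. Keep the conclusion specific to this virus and exposure, since others may behave differently on the same filter.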